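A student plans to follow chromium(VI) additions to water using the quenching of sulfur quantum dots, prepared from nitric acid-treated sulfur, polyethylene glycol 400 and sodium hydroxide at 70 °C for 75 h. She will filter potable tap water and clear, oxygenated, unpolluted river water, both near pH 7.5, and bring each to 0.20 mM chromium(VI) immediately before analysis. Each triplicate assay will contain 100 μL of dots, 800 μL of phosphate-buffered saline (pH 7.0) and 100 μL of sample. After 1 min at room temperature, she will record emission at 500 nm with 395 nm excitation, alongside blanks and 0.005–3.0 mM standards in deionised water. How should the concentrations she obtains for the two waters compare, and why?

The dots respond mainly because chromate absorbs their 395 nm excitation light, so the question is whether either water adds quenching or removes chromate. Iron, copper and calcium are reasonable suspects, but iron is barely soluble in oxygenated water at pH 7.5, copper will probably be around micromolar or lower after the tenfold dilution, and calcium does not absorb there. Against 20 μM chromate in the assay, they should contribute little. The same goes for the faint organic colour of clear river water once diluted.

Organic matter could also reduce chromium(VI), but that is slow at this pH. Losing even a tenth of the spike would take about 60 μM ferrous iron or its equivalent, which is implausible in clean, oxygenated water analysed immediately. The buffer also puts samples and standards at the same pH and nearly the same ionic strength.

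She should obtain essentially the same concentration for both waters, close to 0.20 mM, because both deliver the same amount of chromate into almost the same medium. If the standards go through the same 100 μL addition, no further dilution correction is needed. The quenching will be modest at this level, so small differences between the waters are most likely measurement scatter.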